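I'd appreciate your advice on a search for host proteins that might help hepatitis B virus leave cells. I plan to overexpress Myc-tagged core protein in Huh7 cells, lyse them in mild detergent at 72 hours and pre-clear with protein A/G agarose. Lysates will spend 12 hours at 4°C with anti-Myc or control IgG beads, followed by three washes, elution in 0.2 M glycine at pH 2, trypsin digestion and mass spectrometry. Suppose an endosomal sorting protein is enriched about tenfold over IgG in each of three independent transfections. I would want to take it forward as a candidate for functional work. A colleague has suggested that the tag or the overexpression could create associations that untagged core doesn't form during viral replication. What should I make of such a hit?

Let's start with what we have put into the cell. The Myc tag adds a short acidic peptide, and overexpression raises core concentration without supplying polymerase or envelope. Either could favour an association that is rare during infection. For that to undermine our plan, though, such artefacts would have to be so likely that the hit wasn't worth testing. Core is abundant during replication and assembles into capsids without other viral proteins, and a small tag has no obvious reason to recruit endosomal machinery. We have a limit on interpretation, but little reason to discard the candidate.

Next we follow the lysate. Detergent mixes compartments, and twelve cold hours allow new partners to meet. Core's arginine-rich tail also binds RNA, which can bridge proteins. That would worry us much more for a ribosomal or splicing protein than for a sorting factor, although we still cannot claim direct binding.

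Then we reach the beads. Pre-clearing and control IgG account for most sticking to agarose, protein A/G and antibody constant regions. They don't cover cross-reaction with the anti-Myc binding site, but that affects relatively few proteins and is easily checked using empty-vector lysate. The washes mainly lose weak partners. The acid releases bound material from both samples, and provided we neutralise before adding trypsin, it offers no obvious route to a selective tenfold enrichment.

So we should take the hit forward as a reproducible candidate that co-purifies with tagged core. Your colleague's concern belongs in the follow-up, where we can check co-immunoprecipitation with untagged core in replicating cells, alongside the empty-vector control and a nuclease-treated sample. We can then deplete and restore the protein, comparing secreted enveloped HBV DNA with intracellular capsid DNA and viability. Those experiments will tell us whether it helps the virus leave.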